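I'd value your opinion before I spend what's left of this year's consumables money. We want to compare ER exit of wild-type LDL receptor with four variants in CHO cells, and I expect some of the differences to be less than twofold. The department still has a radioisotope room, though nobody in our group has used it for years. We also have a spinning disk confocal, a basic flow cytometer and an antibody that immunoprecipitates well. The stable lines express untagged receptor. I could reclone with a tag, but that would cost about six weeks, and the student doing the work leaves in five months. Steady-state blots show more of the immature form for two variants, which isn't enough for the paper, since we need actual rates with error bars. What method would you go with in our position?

I'd use 35S pulse-chase with your antibody. It works on your existing lines and can resolve differences below twofold. The receptor shifts from about 120 to 160 kDa on reaching the Golgi, giving a standard proxy for ER exit as a ratio within each lane.

Before ordering, ask your radiation safety officer about authorization, training and waste, and confirm access to a phosphorimager. The student can rehearse without label meanwhile.

Starve for 30 minutes, pulse for 10 to 15 with 100 to 200 µCi/mL methionine/cysteine mix, and chase with excess of both unlabeled for 0, 15, 30, 60, 120 and 240 minutes. Run the IPs on reducing 7% gels. Pilot wild type and one slow variant, then do three or four independent runs, each including wild type. Fit each run separately for your error bars, and track total signal too, since precursor degradation can inflate the mature fraction. Allow two to three months, which one isotope order should cover.

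If approval would take more than about a month, use AHA labeling, IP and a fluorescent click reaction, accepting some optimization. A cycloheximide chase is cheaper, but the faint wild-type precursor makes small differences hard to measure. RUSH imaging measures ER exit more directly, but isn't worth six weeks of this student's time in recloning.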